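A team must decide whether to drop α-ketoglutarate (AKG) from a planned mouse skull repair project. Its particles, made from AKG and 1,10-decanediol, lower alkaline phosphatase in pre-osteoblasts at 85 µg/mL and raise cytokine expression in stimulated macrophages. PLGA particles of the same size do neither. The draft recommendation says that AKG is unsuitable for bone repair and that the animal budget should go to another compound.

The telling detail is decanediol, which is released mole for mole with AKG.

**1. Do these findings justify abandoning AKG?**

No. The diol can reverse the polymer's effect. Decanediol particles can inhibit differentiation and intensify inflammation, while 1,8-octanediol particles promote differentiation and barely alter macrophage cytokines. PLGA cannot settle the matter, because it contains no decanediol and pre-osteoblasts hardly ingest it.

**2. Would a harmless matched dose of free decanediol clear the carrier?**

It would not. Dividing 85 µg/mL by the repeat-unit mass of 284 gives about 0.3 mM. Cells may tolerate that in the medium yet experience much more after engulfing particles, although this mechanism is unproven.

**3. What should determine whether the mouse work proceeds?**

The team should remake the polymer with equimolar octanediol and AKG at 120 °C under vacuum for 36 hours. Because evidence is limited, the new particles must exceed untreated, diol-only and size-matched PLGA controls in alkaline phosphatase and mineralization, and be checked in resting and lipopolysaccharide-stimulated macrophages. Any mouse design should include BMP2 or transplanted cells, since benefit from particles alone remains uncertain.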